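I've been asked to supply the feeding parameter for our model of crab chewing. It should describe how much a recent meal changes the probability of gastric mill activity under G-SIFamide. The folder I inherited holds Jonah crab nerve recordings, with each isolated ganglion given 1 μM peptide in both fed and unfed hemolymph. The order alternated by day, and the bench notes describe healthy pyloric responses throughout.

If I average everything, I'll understate any difference. One peptide exposure in hemolymph suppresses gastric mill reactivation for hours while leaving pyloric responses intact, so those notes don't establish recovery. I'll retain first exposures only, checking that none followed 10 μM peptide in saline. I'll identify rhythmic segments by recurring inferior cardiac bursts of at least a second with pyloric interruptions, without insisting on lateral gastric/dorsal gastric alternation. Each ganglion gives me one rhythmic fraction. My parameter is the fed group's mean minus the unfed group's, with an interval that may include zero.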